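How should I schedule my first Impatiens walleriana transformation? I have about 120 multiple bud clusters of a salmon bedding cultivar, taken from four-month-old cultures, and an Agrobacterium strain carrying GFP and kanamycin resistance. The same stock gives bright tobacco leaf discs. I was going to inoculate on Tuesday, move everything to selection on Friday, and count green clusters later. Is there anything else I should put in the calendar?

Move that Friday transfer to Monday. Impatiens bud clusters need six or seven days with the bacteria, and the two or three days that suit tobacco will give you little or no GFP.

People normally stop early because Agrobacterium smothers the explants. You can restrain it for up to ten days by using nearly dry filter paper with no agar, so change the moisture and the timing together.

Soak 5 mm clusters for 30 minutes in bacteria at OD600 0.5, suspended in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4. Pipette off the liquid. Put ten clusters in each 100 mm dish, on paper given only about 40 µL of inoculation medium. Keep them dark at 24°C for six days, checking for drying and overgrowth. Then go straight to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin.

Hope for roughly a third to fluoresce, with fewer becoming stable plants. The timing rests on limited evidence, so try some shorter and longer plates with your cultivar too.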